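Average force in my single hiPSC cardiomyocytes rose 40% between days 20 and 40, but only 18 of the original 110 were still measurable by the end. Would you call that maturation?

Not on that evidence alone. With only 16% of the cells left, you could get that rise without any cell becoming stronger, simply because the weak ones dropped out. Losing so many also suggests that the culture was struggling.

The quickest check is to find those same 18 cells in the day 20 data. If they were already about 40% above average, survivor bias explains the result. If most gained force against their own baselines, the strengthening is real, though only demonstrated for that minority. Plot each cell's trajectory, including the dropouts up to their last measurement. If you can't match identities, compare the final 18 with the strongest 18 at day 20. Exceeding those would argue against selection alone, while anything less leaves it unresolved.

Even a real gain could just be growth, so check force relative to cell area, and confirm that pacing rate, temperature, calcium and gel stiffness were the same on both days. To call it maturation, I'd want at least a couple of independent signs, such as sarcomeres lengthening towards 2 µm, faster calcium decay or a shift from slow skeletal to cardiac troponin I. These should hold across three differentiations, with the differentiation as your statistical unit.

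Before repeating it, sort the 92 losses by cause. Detachment calls for covalently bound matrix, and can actually remove your strongest cells. Death in place would make me look at the medium, particularly if you're using plain RPMI/B27. Singles may last longer if kept in glucose-free RPMI/B27 with 4 mM lactate from purification onwards, perhaps because it favours oxidative metabolism. That varies between labs, so check it beside your current medium through day 40. Next I'd try a fatty acid maturation medium, followed by conditioned medium from dense cultures. Imaging every three or four days will show whether cells weaken before they go. You can also replate sister monolayers five days before each time point, which compares ages without weeks of attrition on the gels.

For now, I'd write, "Mean force was 40% higher among cells measurable at day 40 (18 of 110) than in the full day 20 population," and give the paired change beside it.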